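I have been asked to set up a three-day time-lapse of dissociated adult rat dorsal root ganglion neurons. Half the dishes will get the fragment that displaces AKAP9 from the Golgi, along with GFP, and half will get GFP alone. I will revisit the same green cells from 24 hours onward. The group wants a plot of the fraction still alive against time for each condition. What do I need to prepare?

Three days with this fragment would worry me if I were scoring axon initiation, because it lowers long-term viability and dying neurons can resemble ones that simply never sprout. For that job I would start with CRISPR knockout. Here survival is the measurement, so each death is data, and replacing the fragment would remove the thing being tested. The curves will tell me whether and when cells die, though not why. I will use the fragment as requested, equalize DNA, image both groups identically and log each marked neuron's time of death blind.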